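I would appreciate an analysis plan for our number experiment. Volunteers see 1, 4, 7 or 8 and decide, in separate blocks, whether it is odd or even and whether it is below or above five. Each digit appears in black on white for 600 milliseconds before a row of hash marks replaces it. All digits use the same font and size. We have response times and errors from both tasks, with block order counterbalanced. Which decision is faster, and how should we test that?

Data like these arise when a person reads a digit, applies the current rule and presses a key. Response time includes all three stages, so using the same digits and keys lets you compare the rules directly.

Shared stimuli can mislead when a mask pushes them close to invisibility. If 1 and 7 disappeared more often than 4 and 8, volunteers could answer "odd" whenever they saw nothing, gaining an advantage unavailable in the size task. You would then need to measure and equalise detection for each digit.

Your digits, however, remain at high contrast for 600 milliseconds. That is ample time to read every one before the hash marks arrive, so there are effectively no unseen trials to guess on. Keep the common settings and use the ordinary within-person analysis.

1. Remove practice trials. Apply one rule for anticipations and very late responses to both tasks, and report how many trials it excludes.
2. Calculate each volunteer's error rate for each task before setting incorrect trials aside.
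3. Find the median correct response time for every volunteer, task and digit. Average the four medians within each task so that the digits carry equal weight.
4. Subtract the size time from the parity time for each volunteer, and plot these differences to look for outliers.
5. Run a paired t test and report the mean difference in milliseconds with its 95% confidence interval. Use a bootstrap interval across volunteers if the differences are strongly skewed.
6. Compare error rates alongside the times. If the quicker task also produces more mistakes, volunteers may be trading accuracy for speed.
7. Check that the difference is similar in both block orders, since practice can affect it.

If one task is reliably quicker with no loss of accuracy, conclude that people make that decision faster for these digits.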